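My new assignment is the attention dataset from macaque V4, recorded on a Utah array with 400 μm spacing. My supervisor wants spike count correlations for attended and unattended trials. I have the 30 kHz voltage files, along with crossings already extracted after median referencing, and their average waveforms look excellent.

Those waveforms cannot tell me whether residual shared voltage is triggering distant electrodes simultaneously and padding the correlations. I will detect afresh after whitening across electrodes with W = (C + εI)^(−1/2), where C is the covariance of the filtered, referenced channels and ε is tiny.

Because C should represent background alone, I will whiten once, locate events beyond 3σ, and refit on the original samples without them. The new W goes on everything before thresholding near −6σ. This fix is lightly tested, so I will check that surplus submillisecond coincidences vanish without rates collapsing.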